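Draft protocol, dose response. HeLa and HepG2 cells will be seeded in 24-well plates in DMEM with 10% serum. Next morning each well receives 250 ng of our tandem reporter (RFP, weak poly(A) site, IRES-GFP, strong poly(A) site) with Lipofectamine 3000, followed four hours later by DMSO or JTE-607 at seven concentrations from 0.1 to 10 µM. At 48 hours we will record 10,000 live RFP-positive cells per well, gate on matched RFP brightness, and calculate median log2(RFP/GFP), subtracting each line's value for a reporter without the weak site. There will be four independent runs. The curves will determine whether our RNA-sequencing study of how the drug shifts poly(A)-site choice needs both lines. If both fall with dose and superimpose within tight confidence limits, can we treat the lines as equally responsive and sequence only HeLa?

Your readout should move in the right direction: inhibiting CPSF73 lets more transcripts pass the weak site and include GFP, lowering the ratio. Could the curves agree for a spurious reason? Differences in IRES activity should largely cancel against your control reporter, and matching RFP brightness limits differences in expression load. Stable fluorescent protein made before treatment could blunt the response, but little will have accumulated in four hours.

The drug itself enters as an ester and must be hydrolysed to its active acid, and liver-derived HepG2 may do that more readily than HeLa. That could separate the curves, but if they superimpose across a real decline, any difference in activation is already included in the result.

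What has shown, though, that this assay could tell two differently responsive lines apart? A decline with dose proves that it detects the drug. Your controls include no known difference between lines for it to detect, so overlap could mean either similar cells or an assay insensitive to what distinguishes them.

Nothing in the design says which. It took experiments, so far only a few, to show that transiently transfected poly(A) reporters can make lines look alike when their own genes respond differently, and that the same reporter can separate them once integrated. Why this happens is not established, and further runs would simply repeat the masking more precisely.

So no, I would not drop HepG2 on those curves. Let the endogenous transcripts decide. Treat untransfected cells of both lines with DMSO or 0.1, 1 and 10 µM JTE-607 for 48 hours, in three independent runs. Measure long relative to total transcript by RT-qPCR for about ten genes with alternative sites expressed in both lines, including some intronic sites, and compare each line's shift from its own DMSO value. Sequence both unless those shifts agree closely. Even then, HeLa would stand in only for the general response of shared genes.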